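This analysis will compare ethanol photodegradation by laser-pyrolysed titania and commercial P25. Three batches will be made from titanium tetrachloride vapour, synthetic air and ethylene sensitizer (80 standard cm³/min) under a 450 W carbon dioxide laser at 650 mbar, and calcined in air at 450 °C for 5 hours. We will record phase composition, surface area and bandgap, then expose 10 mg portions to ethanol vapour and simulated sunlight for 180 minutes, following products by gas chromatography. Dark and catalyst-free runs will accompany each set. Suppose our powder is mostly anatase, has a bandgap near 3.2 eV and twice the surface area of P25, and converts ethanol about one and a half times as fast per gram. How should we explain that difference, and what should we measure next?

Let's start with what the chromatograph sees, which is ethanol leaving the gas and products entering it. A powder with more surface also adsorbs more ethanol, so uptake could imitate conversion. Our dark runs measure that, the catalyst-free runs cover photolysis and leaks, and acetaldehyde and carbon dioxide confirm oxidation.

Could carbon from the ethylene have doped the lattice? It can certainly leave soot, but five hours in air at 450 °C should burn off most of that. To explain a 50% gain through extra light harvesting, residual carbon would need to give appreciable visible absorption. A bandgap near 3.2 eV is what we expect of ordinary anatase. A weak tail could escape the bandgap fit, so we can inspect the spectra, but nothing here calls for doping.

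Now suppose our material had no special chemistry at all. With twice the surface, we would expect up to about twice the rate per gram, depending on light absorption. We see 1.5 times, so per square metre we have 1.5 divided by 2, or about 0.75 of P25's activity. That modest shortfall is unsurprising, since P25 is an efficient anatase and rutile mixture and doubling the area does not double the absorbed photons.

We should therefore attribute the advantage to greater surface area, with no evidence of a more active surface. Next we should measure initial rates per square metre, ethanol adsorption capacity and the acetaldehyde and carbon dioxide balance, then vary loading and light intensity to see whether photon supply limits the gain.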